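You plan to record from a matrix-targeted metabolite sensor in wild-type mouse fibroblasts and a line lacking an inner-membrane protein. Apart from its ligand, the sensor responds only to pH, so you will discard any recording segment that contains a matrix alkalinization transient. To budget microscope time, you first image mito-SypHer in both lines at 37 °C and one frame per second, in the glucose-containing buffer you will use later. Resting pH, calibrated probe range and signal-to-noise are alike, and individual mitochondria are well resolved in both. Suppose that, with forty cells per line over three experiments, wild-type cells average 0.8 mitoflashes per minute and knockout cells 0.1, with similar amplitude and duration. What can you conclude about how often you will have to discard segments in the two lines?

The pilot gives 0.8 flashes per minute in wild-type cells and 0.1 in knockouts, in the buffer intended for the recordings. My exclusion rule concerns matrix alkalinization, so I first need to know whether these flashes represent that event. SypHer is a pH probe whose peroxide response has been disabled, so its flashes report the very disturbance that would affect the metabolite sensor, whatever triggers them.

The knockout could appear quieter if its events were harder to detect. Similar resting pH, calibrated range and signal-to-noise argue against saturation or a raised detection threshold. Similar amplitudes and durations give no hint that knockout events are slipping between frames. Altered morphology could hide small events through spatial averaging, but individual mitochondria are well resolved in both lines. Forty cells per line over three experiments also makes chance an unlikely explanation for an eightfold gap.

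I therefore expect about eightfold fewer contaminating events in the knockout, without needing to know what the missing protein does. That is not automatically eightfold fewer discarded segments, because a segment is lost only once however many flashes it contains.

If flashes arrive roughly independently and any flash in a cell spoils its segment, the clean fraction falls exponentially with segment length. Ten-second segments would be lost about 12% of the time in wild type and 2% in the knockout. For one minute, the figures are about 55% and 10%, and for five minutes, 98% and 39%. Events straddling boundaries would raise these somewhat, while clustering would lower them.

I would budget for substantially fewer discards in the knockout, allowing about 2.2 recorded minutes per usable minute in wild type and 1.1 in the knockout, using one-minute, whole-cell segments. My one check would be to divide the existing traces into those segments and count the losses directly. I am confident about the direction and moderately confident about the exact allowances.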